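A microbiologist would naturally assume that rinsing a seedling root removes only stray bacteria. Yet clumping Bacillus strains build thick films that shear away, so strong colonizers can score poorly. Any cleaning step can mislead when part of the target shares the property that it selects against.

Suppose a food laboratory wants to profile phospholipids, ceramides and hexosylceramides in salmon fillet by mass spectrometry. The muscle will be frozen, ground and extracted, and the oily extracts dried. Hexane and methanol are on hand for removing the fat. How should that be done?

Washing out oil selects against greasy molecules, including wanted ones. Hexane acts as the rinse, and weakly polar ceramides are the easily detached bacteria, so the fish may look poorer in ceramides than it is.

Gentleness here means using little water, a fact the analogy cannot supply. With mouse pancreas and one 2:1 hexane/methanol partition, 5% water in the methanol more than halves ceramide signal relative to none, without an evident chain-length pattern. At 2%, the cost is about a quarter, most storage fat leaves, and phospholipids and hexosylceramides remain.

Salmon needs its own check. Add deuterated ceramide before extraction, partition pooled extract in triplicate at 0%, 2% and 5% water, and analyse both layers. Choose the least water that clears enough triglyceride.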